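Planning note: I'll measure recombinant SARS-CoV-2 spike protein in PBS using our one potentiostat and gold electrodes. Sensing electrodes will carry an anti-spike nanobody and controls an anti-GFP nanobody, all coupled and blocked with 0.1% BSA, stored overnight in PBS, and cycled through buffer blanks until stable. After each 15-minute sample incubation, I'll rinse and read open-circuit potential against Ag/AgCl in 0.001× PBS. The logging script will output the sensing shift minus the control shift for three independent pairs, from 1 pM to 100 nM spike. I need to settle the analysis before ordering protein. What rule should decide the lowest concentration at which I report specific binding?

My first thought is to take the lowest concentration whose mean difference exceeds the blank by three standard deviations. That requires the blanks to represent the whole run, the two electrodes to share their nonspecific response, and any remainder to come from the sensing electrode.

Screening shouldn't defeat the measurement, since the Debye length in 0.001× PBS is about 24 nm, well beyond a nanobody. Overnight storage and cycling to stability should deal with loose BSA and initial settling. With one potentiostat I'll probably read sequentially, but blanks run with the same order and timing will capture that offset, along with variation from rinsing.

The shared nonspecific response is less secure. Different nanobodies can differ in charge and coupling density, leaving different amounts of gold accessible, and gold's open-circuit potential is sensitive to adsorption. Suppose spike, or something in its formulation, moved the control by −4 mV while the sensing electrode stayed flat. My script would report +4 mV. That could grow with concentration and repeat in all three pairs, because the surface difference is systematic. Buffer blanks would never expose it, and the subtracted output would look exactly like binding. I therefore need the script to save each electrode's own shift.

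With those traces, I can ask whether the sensing electrode actually moved and whether it dominates the difference. Requiring the control shift to be under a third of the sensing shift is a judgement call, but one I can fix before seeing data. I can estimate noise from the stable blank cycles already planned.

I'll report the lowest tested concentration at which, in all three pairs, both the sensing shift and the difference depart from their blank means by more than three standard deviations in a consistent direction, with the control below that one-third limit in magnitude. The next two concentrations must also pass. If only the difference passes, the risk of a control artefact is too great for me to call it specific binding.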